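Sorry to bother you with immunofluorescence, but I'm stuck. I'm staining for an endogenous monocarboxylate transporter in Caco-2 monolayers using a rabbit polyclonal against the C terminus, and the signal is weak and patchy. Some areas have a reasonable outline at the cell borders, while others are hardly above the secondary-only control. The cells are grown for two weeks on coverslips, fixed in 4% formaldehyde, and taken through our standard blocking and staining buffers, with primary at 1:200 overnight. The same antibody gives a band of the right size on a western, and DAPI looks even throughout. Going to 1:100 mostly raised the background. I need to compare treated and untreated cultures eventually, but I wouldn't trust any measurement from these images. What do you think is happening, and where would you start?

I suspect inadequate permeabilization. The C terminus is cytoplasmic, and you don't mention a detergent, so antibody may only be entering damaged cells. Check your buffers, then compare these on sister coverslips at 1:200.

1. Add 0.2% Triton X-100 for 10 minutes after fixation, with 0.1% in the antibody buffers. Even staining would confirm an access problem.
2. If detergent was already present, formaldehyde may be masking the epitope. Try methanol at -20 °C for 10 minutes instead, or citrate retrieval at pH 6 and 95 °C for 15 minutes.
3. Costain for Na/K-ATPase and take z-stacks, since Caco-2 layers dome and differentiate unevenly. Uniform marker staining with patchy transporter suggests real heterogeneity.

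If nothing helps, try an antibody validated for immunofluorescence, or compare treatments by surface biotinylation on filter-grown cells.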